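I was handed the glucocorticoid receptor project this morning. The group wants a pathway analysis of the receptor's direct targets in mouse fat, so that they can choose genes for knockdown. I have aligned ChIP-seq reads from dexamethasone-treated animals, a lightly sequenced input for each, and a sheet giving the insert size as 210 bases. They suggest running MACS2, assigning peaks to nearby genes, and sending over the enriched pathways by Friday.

The light sequencing of those inputs catches my eye. MACS2 will take local background from them instead of from the ChIP, and wherever they run too low, ordinary noise may be called. I could get several times as many peaks, and the spurious ones would drag unrelated genes into the pathway test.

So the genes must wait. I'll run each sample with and without `-c`, holding `--nomodel --extsize 210 -q 0.05` and genome size constant, then remove blacklisted regions and intersect the lists.

I need to look at the input-dependent peaks on their own, since strong shared sites would flatter any average. Do their summits stand above the neighboring ChIP coverage? Do they contain the receptor's motif more often than matched random regions? If so, the input stays. If they are mostly flat and motif-poor, I'll annotate the no-control list after dropping obvious input pileups.

Support for this concern is narrow, so I won't prejudge it. I'll check that Fkbp5 and Per1 survive, and send both peak counts with the pathways.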